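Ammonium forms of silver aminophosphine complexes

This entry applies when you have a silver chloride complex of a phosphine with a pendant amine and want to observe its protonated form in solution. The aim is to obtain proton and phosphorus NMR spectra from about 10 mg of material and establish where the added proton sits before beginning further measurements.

Different acids can protonate different atoms. In one bulky ortho-dimethylaminophenyl phosphine complex, triflic acid protonates phosphorus and displaces silver even when cold, while cold HCl protonates nitrogen and spares the Ag–P bond. Chloride binding to silver is the likely reason, but HCl may just be milder, so test each new ligand.

1. Cool 10 mg in CD₂Cl₂ to −70 °C in dry ice/ethanol, and precool the probe so the sample stays cold.
2. Add 1 equiv of 4 M HCl in dioxane. Conversion may be incomplete. Do not substitute HBF₄ on the assumption that it is harmless.
3. Record ¹H and proton-decoupled ³¹P spectra. Without decoupling, P–H splitting can pass for silver splitting.
4. If the new phosphorus signal is featureless, warm to −60 and then −50 °C to resolve the broad doublet. Stop there, as the known product reportedly decays slowly when warmer.
5. If you find a ³¹P singlet and a proton doublet of roughly 500 Hz, silver has left, so abandon this recipe for that ligand. If you find N–H and a new silver-split ³¹P signal, continue with HCl at −50 °C or below.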